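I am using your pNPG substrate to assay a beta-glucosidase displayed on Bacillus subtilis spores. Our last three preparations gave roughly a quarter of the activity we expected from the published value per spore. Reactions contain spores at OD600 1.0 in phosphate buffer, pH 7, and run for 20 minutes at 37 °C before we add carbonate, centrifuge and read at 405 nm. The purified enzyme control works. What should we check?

Since the purified enzyme works, the likeliest explanation is less active enzyme per spore, or a different way of counting spores.

1. Count phase-bright spores in a chamber, because debris inflates OD600. Match the paper's units, pH, temperature and substrate concentration.
2. Blot coat extract against known amounts of enzyme. If the fusion is scarce or cleaved, harvest earlier and omit heat or harsh purification steps. If it is scarce and plasmid-borne, some spores may lack it despite keeping the resistance marker, so check by immunofluorescence and consider chromosomal integration.
3. Shake the reactions and sample at 5, 10 and 20 minutes with two spore concentrations. If activity is not proportional, use fewer spores or more pNPG.
4. Spike p-nitrophenol into parent spores and process normally. Low recovery indicates product loss or a final pH below about 10.

If all four pass, the anchored enzyme is probably hindered, so try a longer linker or another carrier.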